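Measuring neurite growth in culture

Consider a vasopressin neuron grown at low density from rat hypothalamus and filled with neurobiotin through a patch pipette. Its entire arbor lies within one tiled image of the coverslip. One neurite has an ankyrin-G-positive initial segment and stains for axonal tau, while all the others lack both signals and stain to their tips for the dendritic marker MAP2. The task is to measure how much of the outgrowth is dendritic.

The natural first move is to pick out one axon and measure the rest as dendrites, and here that is correct. It can mislead in brain sections, where a vasopressin magnocellular cell may have additional axon-like processes that pass for dendrites until followed over their full course. On this coverslip, every neurite is visible and already identified by markers, leaving no candidate for an overlooked axon. Trace the tau-positive tree, sum the lengths of the MAP2-positive trees, and divide that dendritic sum by the combined length of both compartments.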